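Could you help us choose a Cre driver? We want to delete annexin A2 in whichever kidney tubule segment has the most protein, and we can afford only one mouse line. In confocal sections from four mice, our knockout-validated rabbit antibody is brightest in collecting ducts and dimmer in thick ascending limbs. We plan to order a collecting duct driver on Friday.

An antibody can identify positive cells correctly yet rank them wrongly, possibly because epitope access varies between cell types. More mice would repeat that bias. Before ordering, co-stain several kidneys with a non-rabbit antibody, preferably recognizing another region of annexin A2. Rank the segments separately by each background-subtracted signal. Buy the driver if collecting ducts lead with both, by a margin well beyond the antibodies' disagreement. If they conflict, use mass spectrometry of sorted cells rather than averaging. Such misranking is little studied, but checking costs less than the wrong colony.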